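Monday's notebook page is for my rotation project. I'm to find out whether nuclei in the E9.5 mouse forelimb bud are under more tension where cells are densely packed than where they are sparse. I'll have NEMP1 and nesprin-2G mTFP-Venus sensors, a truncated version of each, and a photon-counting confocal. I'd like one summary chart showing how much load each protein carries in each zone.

Bars showing sensor minus truncated lifetime would be the easy chart, and for most sensors they'd point upwards. Mine would point down. Both of these sensors have shorter lifetimes than their controls in the limb bud, yet inhibiting contractility still shortens them. I mustn't discard a line over that order, or read the bar heights as loads.

What ties my signal to force, then? The drug response does. Each sensor and each truncated line gets a vehicle group and a group in 5 µM Y-27632, rolled for 1 h. I expect only the sensors to fall. Donor-only embryos go in alongside them to mark the absence of FRET.

When fitting, I'll separate out the very fast early decay before assigning nuclear lifetimes. Then I'll compare means taken at the same settings, since equal spreads wouldn't count against a sensor. Each truncated protein should also sit where its partner sits and read alike in both zones.

I'll make two panels, one per sensor, each showing dense minus sparse lifetime with its own relaxation shift beside it.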